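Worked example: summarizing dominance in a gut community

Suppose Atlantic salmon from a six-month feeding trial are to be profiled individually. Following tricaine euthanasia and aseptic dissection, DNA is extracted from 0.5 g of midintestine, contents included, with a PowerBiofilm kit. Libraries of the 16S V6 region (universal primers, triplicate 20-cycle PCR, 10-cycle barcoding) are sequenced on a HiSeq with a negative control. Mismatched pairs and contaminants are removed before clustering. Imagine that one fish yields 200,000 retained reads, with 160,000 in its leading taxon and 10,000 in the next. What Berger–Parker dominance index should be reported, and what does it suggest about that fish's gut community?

Berger–Parker dominance is the leading taxon's share of the total, so I need 160,000 divided by 200,000, and the runner-up doesn't enter the calculation. If that number turned out to misdescribe this fish despite a clean negative control, where would the error have come from?

It would have to be something that arrived with the sample, which a blank cannot see. Intestine with its contents carries salmon DNA and feed DNA, and universal primers can amplify organelle sequences, particularly chloroplasts from plant ingredients. For the dominance to be spurious, though, the leading taxon itself would have to be such a sequence. Contaminants have been removed, and organelle reads are readily recognised when taxonomy is assigned, so I think that unlikely. A glance at the taxon's name would confirm it. Dead bacteria in feed are harder to recognise, but nothing here points to them, and salmon guts are often dominated by a single resident such as Mycoplasma.

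The blank would also miss bias in lysis, amplification or 16S copy number. How much would that take? The leader outnumbers the next taxon sixteen to one. Even if it were overcounted fourfold against everything else, it would still make up half the community and be four times as abundant as the runner-up. With mechanical lysis and a short amplicon, I'd expect bias to move the exact proportion, but hardly to erase that lead.

I would report a Berger–Parker index of 0.80, or 1.25 if the reciprocal form is explicitly requested. It suggests that this fish's midintestinal bacterial community, tissue and contents together, is strongly dominated by one taxon and has low evenness, with the next taxon at only 5%. That is a share of retained reads and is quite plausible for Atlantic salmon. By itself it implies neither poor health nor a high bacterial load.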